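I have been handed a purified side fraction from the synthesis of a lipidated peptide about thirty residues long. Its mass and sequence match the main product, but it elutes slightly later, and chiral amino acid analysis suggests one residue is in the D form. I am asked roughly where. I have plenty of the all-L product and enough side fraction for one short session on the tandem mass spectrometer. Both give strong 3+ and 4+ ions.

No fragment mass will change, so I need to compare intensities, and my biggest decision is the precursor. My instinct says 3+, since less mobile protons might preserve stereochemical differences. But 3+ can give a beautiful ladder with no site information, while 4+ reveals the site. Nobody knows why. With so little material, I will isolate 4+.

I will take about twenty higher-energy collisional dissociation (HCD) spectra of each sample at 20% normalised collision energy. After matching b and y ions within 10 ppm, charges kept separate, I will divide each intensity by the matched total. For every y²⁺ ion, I will subtract reference from sample and run a t-test.

The strongest significant gain is my marker. If it is y(n) in a chain of N residues, my candidates are residue N − n and the one before, reported within a three-residue window.

Two independent reference runs should differ by almost nothing. A flat result will not clear the fraction, since sites near the ends can be invisible. The evidence behind this is narrow, so I will request a synthetic epimer for confirmation.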